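In simulated European-like sequencing data, 50-state hidden Markov model (HMM) knockoffs exceed the target false discovery rate (FDR) for both common and rare variants when each genomic window is tested separately. Knockoffs are synthetic genotypes used as negative controls. Multiplying the target by the number of selected windows therefore understates false discoveries.

For rare variants, HMM knockoffs reproduce correlations less closely than sequential regression knockoffs do. Such mismatch may let noncausal windows beat their controls. The fault could lie in haplotype estimation rather than in HMM knockoffs generally.

The excess occurs in data thinned to one variant per tightly correlated cluster. There, second-order knockoffs also fail for rare variants, but five sets of sequential knockoffs hold the target for both variant classes. Use these as follows.

1. Cluster variants at correlation |r| > 0.75 and keep one per cluster. This can discard causal variants, so hits implicate whole clusters.
2. For n people, regress each variant in turn on its most correlated neighbours (up to n^(1/3), within 100 kb, |r| > 0.05), plus their existing knockoffs. Add permuted residuals to the fitted values, generating five sets jointly.
3. Compute T = −log10(p) identically for real and knockoff windows. Adjust for the top 10 ancestry principal components, since knockoffs alone leave some ancestry confounding.
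4. Define each window's margin as its largest T minus the median of the rest. Among margins of at least t, count R real winners and K knockoff winners. For target q, select real winners at the smallest t satisfying (1 + K)/(5 × max(1, R)) ≤ q.

To keep all variants, exclude cluster mates as predictors and permute their residuals jointly. With real genotypes and simulated traits, this holds the target when hits within 100 kb of a causal window count as true. Control for exact windows isn't established.

Whether HMM knockoffs fail with real genotypes, other ancestries, newer software or joint scores such as lasso coefficients is also unsettled, so check in all these cases. Error claims resting entirely on independent validation or Bonferroni correction are unaffected.

To check, take a typical 200 kb region of your genotypes, prepared as usual, and simulate a few hundred traits with known causal variants. Run your pipeline and average the fraction of selected windows containing no causal variant, counting empty selections as zero. Do this separately for rare and common variants.

If almost nothing is selected, strengthen the signal and repeat. Otherwise, keep the pipeline if both averages are at or below target within simulation error. If either is higher, report the simulated FDR, or switch to the thinned sequential recipe and recheck.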